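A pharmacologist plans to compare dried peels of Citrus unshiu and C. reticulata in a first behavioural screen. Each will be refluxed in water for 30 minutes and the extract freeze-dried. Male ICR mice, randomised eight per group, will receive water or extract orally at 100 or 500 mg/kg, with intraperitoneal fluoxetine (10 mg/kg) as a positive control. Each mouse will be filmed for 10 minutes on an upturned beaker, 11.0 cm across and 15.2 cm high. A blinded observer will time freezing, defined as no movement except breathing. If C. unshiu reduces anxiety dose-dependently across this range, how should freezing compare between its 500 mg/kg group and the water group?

Freezing is scored as an absence of movement, so a motor stimulant could shorten it and a sedative could lengthen it without altering anxiety. To overturn the prediction, the extract would have to sedate the mice enough to hold them completely still on a narrow, exposed platform. That is unlikely for a crude water extract of an edible peel at 500 mg/kg. Citrus peel does contain synephrine, but this dose would supply roughly a few to ten milligrams per kilogram of a compound that enters the brain poorly. Any slight stimulation would also push freezing in the same direction as reduced anxiety.

The 500 mg/kg C. unshiu group should therefore freeze for less of the 10 minutes than the water group. Height and exposure provoke freezing as a defensive response, and lowering anxiety shortens it. With a dose-dependent effect, the 100 mg/kg mean should lie between the two. Oral dosing of the controls matches the handling stress, while randomisation and blinded scoring make this a fair comparison for a first screen.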